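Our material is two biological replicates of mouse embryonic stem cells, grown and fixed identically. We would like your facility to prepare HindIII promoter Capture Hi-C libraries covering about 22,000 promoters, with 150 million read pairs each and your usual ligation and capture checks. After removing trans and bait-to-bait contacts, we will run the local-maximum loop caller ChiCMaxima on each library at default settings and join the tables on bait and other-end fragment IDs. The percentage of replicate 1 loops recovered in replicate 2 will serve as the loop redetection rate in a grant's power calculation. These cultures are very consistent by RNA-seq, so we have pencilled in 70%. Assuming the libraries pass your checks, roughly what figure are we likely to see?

Let's start with what 70% would require. The cultures would need to share their contacts, which identical handling and consistent RNA-seq make plausible, and the libraries would need to be sound, which we're assuming. But your join also needs the caller to pick exactly the same HindIII fragment twice. Would it, even if every loop were shared?

Dividing 150 million pairs among 22,000 promoters gives about 6,800 per bait. After losing invalid pairs, duplicates, off-target reads, and trans and bait-to-bait contacts, perhaps one or two thousand remain. Those spread over hundreds of fragments, with many piled close to the bait. So a fragment at a distal loop might hold ten or twenty reads, with counting noise of three to five.

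Now, ChiCMaxima looks for local maxima in a smoothed profile. The fragments average about 4 kb, and a contact usually raises several neighbours together. Near the top of that hump, their true differences will often be smaller than the noise. One library could put the summit on one fragment and the other put it two fragments along, and your join would score a miss, exactly as though the loop had vanished. Smoothing helps find the hump but doesn't pin down its summit, and passing ligation and capture checks won't do that either.

How much would that cost? Suppose 40 to 60% of the first library's peaks are called somewhere nearby in the second, allowing for weak peaks and noise calls. If the summit wanders over four to six fragments, perhaps a fifth of those match exactly. That gives roughly 8 to 12%. These inputs are guesses, but even finding every peak again and matching half the summits would only reach 50%.

That also means the figure would largely reflect how precisely summits are placed, so a power calculation would be treating many recovered loops as failures.

I'd expect around 10% from the join you describe, plausibly 5 to 25%, and although labs report mixed results on how often calls match exactly, I'd take 70% out of the grant. Keep the library plan, but define redetection as a call for the same bait within a distance fixed beforehand, say 20 kb. Use that measured rate, which may still fall well short of 70%, in the power calculation.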